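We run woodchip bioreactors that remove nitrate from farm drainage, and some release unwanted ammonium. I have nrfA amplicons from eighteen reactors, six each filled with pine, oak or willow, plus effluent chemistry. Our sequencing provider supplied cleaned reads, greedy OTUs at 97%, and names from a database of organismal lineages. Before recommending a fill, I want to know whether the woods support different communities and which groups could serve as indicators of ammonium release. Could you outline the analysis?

Rebuild the names before looking for indicators. A single nrfA clade can span several phyla, while a single taxon can hold several clades. Ordinary lineages scatter the classifier's votes, so a useful indicator may disappear into unclassified Bacteria or be pooled with genes that behave differently.

1. Assign the references to published nrfA clades, placing unlabeled ones on a protein tree with known members. Treat each gene copy separately, ignore the host's name when deciding, and mark uncertain placements unassigned.
2. Keep environmental clones that fall within clades, and pad their missing ranks. They may be the closest matches to your reactor sequences.
3. Write each lineage as `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. This matters most, because support can now build for a clade despite disagreement over phylum, and a genus's different clades remain separate in your totals.
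4. Recluster the reads with OptiClust, starting at 97%. Greedy clustering can absorb distinct sequences into abundant OTUs, coarsening names and obscuring differences among woods. Raising its threshold can multiply OTUs without solving this.
5. Classify the representatives with mothur's classify.seqs. Begin at a cutoff of 50, which is a permissive level of bootstrap support and does not measure identity.
6. Classify against the same references without prefixes, and compare the fractions assigned at each rank. Evidence for better accuracy is lacking, so use held-out references to measure errors and set the final cutoff.
7. Test wood type by PERMANOVA, repeating the rarefaction about ten times to see whether the conclusion holds. Use the whole table, because keeping only dominant OTUs can discard the signal.
8. Sum reads by clade and deepest supported taxon, then relate those groups to effluent ammonium, accounting for wood type. Confirm the OTUs behind each candidate indicator on the tree.

Base the fill recommendation on measured nitrate removal and ammonium release, and treat the associated groups as candidates to validate in further samples.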